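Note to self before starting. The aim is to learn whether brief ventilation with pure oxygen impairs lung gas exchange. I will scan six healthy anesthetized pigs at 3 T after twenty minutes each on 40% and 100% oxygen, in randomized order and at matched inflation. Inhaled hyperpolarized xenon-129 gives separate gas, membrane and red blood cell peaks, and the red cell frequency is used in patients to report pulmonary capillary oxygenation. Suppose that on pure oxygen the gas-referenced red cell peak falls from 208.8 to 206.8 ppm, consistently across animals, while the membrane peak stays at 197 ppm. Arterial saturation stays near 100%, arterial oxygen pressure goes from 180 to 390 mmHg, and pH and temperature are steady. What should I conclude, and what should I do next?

Read as it would be in a patient, your 2 ppm fall would mean less oxygenated capillary blood, because the human red cell frequency rises with saturation. Before accepting that, consider what else pure oxygen changes.

Oxygen is paramagnetic and could move the gas reference or alter local susceptibility. That should move the membrane peak too, however, and yours stays at 197 ppm. Inflation, pH and temperature are matched, and order is randomized, so the change probably belongs to the red cells.

Could it reflect absorption collapse of alveoli? Pure oxygen can cause that, and your ratio of arterial oxygen pressure to inspired fraction falls from 450 to 390, which is compatible with some extra shunt, although that ratio also varies with inspired oxygen itself. But inhaled xenon does not reach collapsed alveoli. Its signal comes mainly from blood beside ventilated ones, where oxygen pressure has risen greatly. With arterial saturation near 100% and more oxygen dissolved, that blood should be at least as well oxygenated as before. Shunt therefore cannot readily explain the peak as desaturation.

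That leaves the assumption that pigs follow the human calibration. The shift depends on how xenon interacts with hemoglobin, and it is known to vary among species. Your peak already sits about 10 ppm below the usual human value of roughly 218 ppm, so neither the size nor the direction of its oxygen response can be assumed. In pigs, a falling frequency could mean better oxygenation. I favor that explanation, though these data cannot separate it from another effect of high oxygen on red cells.

You can be fairly confident that the shift does not establish impaired gas exchange, while the blood gases leave modest shunting open. Before scanning more animals, measure the xenon spectrum of fresh pig blood at 3 T, from venous saturation through to about 650 mmHg oxygen, holding temperature and pH constant and using the plasma peak as an internal reference. Then interpret your six animals against that curve.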